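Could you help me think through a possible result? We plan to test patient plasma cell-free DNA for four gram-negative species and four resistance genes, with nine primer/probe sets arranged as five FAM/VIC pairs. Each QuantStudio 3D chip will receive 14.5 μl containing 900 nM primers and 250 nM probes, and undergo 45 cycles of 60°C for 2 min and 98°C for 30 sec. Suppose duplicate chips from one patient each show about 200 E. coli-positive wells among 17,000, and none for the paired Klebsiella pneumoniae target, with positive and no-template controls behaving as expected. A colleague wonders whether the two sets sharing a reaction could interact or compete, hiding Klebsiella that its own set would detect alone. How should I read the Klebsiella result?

Digital PCR divides the mixture into sealed wells, each amplifying with its own reagents. E. coli occupies only about 1.2% of your wells, so roughly 99% of any Klebsiella molecules would sit in wells with no E. coli amplification to compete against. Both primer sets are present everywhere, but an interaction would have to abolish amplification almost completely to leave no signal after 45 cycles, and your positive controls worked.

Read the result as E. coli DNA detected and K. pneumoniae not detected. Zero wells across both chips puts the 95% upper limit at roughly three copies in the combined volume analysed. Running the Klebsiella set alone should give the same answer.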